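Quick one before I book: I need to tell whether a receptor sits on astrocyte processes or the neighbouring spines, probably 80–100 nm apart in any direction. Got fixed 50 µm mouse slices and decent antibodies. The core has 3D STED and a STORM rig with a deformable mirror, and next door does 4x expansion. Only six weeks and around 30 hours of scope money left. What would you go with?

I'd expand 4x, then image the gels on the 3D STED. Your gap becomes 320–400 nm, which STED should resolve in every direction. Unexpanded 3D STED is marginal at your spacing, and multicolour STORM in tissue could eat all 30 hours in optimization.

Use your neighbours' protocol and label the receptor, astrocyte membranes (GLT-1, since GFAP misses fine processes) and a postsynaptic marker such as Homer1. Put the receptor and GLT-1 on Alexa 594 and STAR RED, sharing the 775 nm depletion laser, with Homer1 in confocal 488. Avoid Alexa 647, which survives gelation poorly. Homer1 only marks the synapse, so an extrasynaptic receptor needs a spine fill or membrane label too.

Spend two weeks piloting, with about five scope hours, then use twenty on at least three mice and keep five spare. Ask for a water objective, stick gels to polylysine-coated glass, image near the coverslip and measure the expansion factor. Compare receptor distances to each marker with those of a known astrocytic and a known spine protein, since antibodies alone displace labels by 15–20 nm.

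The main risk is dim signal. If the pilot is weak, try staining after expansion with a protocol that preserves epitopes. Failing that, image the gels by confocal and analyse only contacts lying side by side in the focal plane.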